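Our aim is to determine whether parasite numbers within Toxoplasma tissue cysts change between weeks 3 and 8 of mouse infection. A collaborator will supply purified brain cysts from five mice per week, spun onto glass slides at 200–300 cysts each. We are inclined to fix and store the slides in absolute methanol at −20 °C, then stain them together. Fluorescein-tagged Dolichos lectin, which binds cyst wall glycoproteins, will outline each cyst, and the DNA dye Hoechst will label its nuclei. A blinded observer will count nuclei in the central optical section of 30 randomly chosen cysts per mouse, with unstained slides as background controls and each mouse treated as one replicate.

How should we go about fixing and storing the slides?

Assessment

Cold methanol fixes by dehydrating the specimen and precipitating its proteins, and it extracts lipids along the way. That would matter if either stain needed an intact membrane or a delicately folded protein. Dolichos lectin, however, recognizes N-acetylgalactosamine on cyst wall glycoproteins, and those sugars stay covalently attached to the precipitated wall. Hoechst binds DNA, which is also retained. Lipid extraction should actually help the dye reach the interior, making it unlikely that older cysts would appear to hold fewer nuclei merely because their walls are less permeable.

Storage time could track infection age, since the week 3 slides may wait five weeks longer before staining. Loss of signal during that wait would resemble a rise in parasite numbers by week 8. In absolute methanol at −20 °C, though, there is almost no water for hydrolysis and enzymes are effectively inactive, so DNA and glycans should be stable well beyond that interval. No fluorophore is present to fade during storage, and staining together removes differences between staining batches.

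Dehydration can shrink or flatten cysts, crowding nuclei and changing how many fall within one optical section. The central count is already an index of parasite number, however, and both ages undergo the same spinning and fixation. Bradyzoite nuclei are around one to two micrometres across and sit in separate cells, so modest shrinkage should leave them countable. Host nuclei are much larger and lie outside the lectin outline. Some cysts may detach, but methanol generally helps material adhere to glass, and losing even half would leave at least 100 per slide when only 30 per mouse are needed. There is no strong reason to expect such losses to favour one age.

The proposed method is very likely to preserve everything this comparison needs. Fix the slides in absolute methanol at −20 °C, store them in it at that temperature, and stain them together as intended.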